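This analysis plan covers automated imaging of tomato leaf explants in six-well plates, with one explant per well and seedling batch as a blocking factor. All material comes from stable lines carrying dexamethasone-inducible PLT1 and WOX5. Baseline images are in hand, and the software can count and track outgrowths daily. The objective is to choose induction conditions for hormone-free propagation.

The primary endpoints will be cotyledonary embryos and rooted plants per explant, followed for at least eleven weeks. Outgrowth totals would favor 10 µM dexamethasone medium, whose abundant structures stop at the globular stage.

The main treatment will therefore be an alginate bead loaded at 10 µM, placed adaxially on an explant in an inducer-free well. This yields fewer embryos, but they can form plants after transfer without inducer. Because support is qualitative, each block will include solvent-only beads and dexamethasone medium. Differences will not be attributed solely to localization, since total dose also changes.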